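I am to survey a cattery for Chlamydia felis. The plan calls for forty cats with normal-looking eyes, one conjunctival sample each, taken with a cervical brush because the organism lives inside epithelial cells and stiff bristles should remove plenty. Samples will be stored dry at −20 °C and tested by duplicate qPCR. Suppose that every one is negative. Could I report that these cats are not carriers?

What strikes me is the jump from "removes plenty" to "plenty gets tested". Between a surface and an assay, a sampler has to make contact, free the material, keep hold of it and let it go again. Force helps mostly with the freeing. Any of the other stages could set the yield, and a negative means little if hardly anything arrives.

For me, the material is epithelium, and the assay sees only what leaves the bristles during extraction. A lightly infected cat might be missed, and I would wrongly clear her.

There is a better starting point. In healthy cats' eyes, a cervical brush recovers only about a fifth as much host DNA as a small flocked swab, probably because the swab fits better and its fibres handle tiny amounts better. Roughness is no assurance of a rich sample.

So I will order flocked swabs, and run albumin qPCR with a standard curve on every extract, resampling any cat whose host signal is poor. If all are still negative, I will write "not detected in conjunctival samples" and give the host DNA figures. I won't claim that the swab finds more infections, since that would take a comparison of both devices in infected cats.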